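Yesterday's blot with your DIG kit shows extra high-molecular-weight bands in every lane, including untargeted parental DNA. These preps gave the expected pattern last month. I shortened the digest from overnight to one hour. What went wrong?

The one-hour digest was most likely incomplete. Partially cut genomic DNA gives larger fragments that still hybridize, which fits extra bands in the parental lane and preps that worked last month. Your gel photograph may show DNA piled up near the top instead of an even smear, though a mild partial digest can look normal.

Go back to overnight digestion, using about 5 units per µg for 10 µg of DNA. Keep the enzyme below a tenth of the reaction volume, mix the viscous DNA thoroughly, and add a second dose for two hours in the morning. Check a little on a gel before loading the rest. Running one-hour and overnight digests of parental DNA side by side will confirm the cause.

If the bands survive overnight digestion, check these next:

- The enzyme or buffer may have deteriorated. Test it on lambda DNA or a plasmid, and replace it if cutting is poor.
- Stringency may have slipped, allowing cross-hybridization. Verify the hybridization temperature and wash twice for 15 minutes in 0.1 to 0.5× SSC with 0.1% SDS at 65 to 68 °C, using prewarmed buffer.

Nothing here points to the DIG reagents. Don't score clones from yesterday's blot, since a partial product can mimic a targeted band, and stripping and reprobing won't remove it.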